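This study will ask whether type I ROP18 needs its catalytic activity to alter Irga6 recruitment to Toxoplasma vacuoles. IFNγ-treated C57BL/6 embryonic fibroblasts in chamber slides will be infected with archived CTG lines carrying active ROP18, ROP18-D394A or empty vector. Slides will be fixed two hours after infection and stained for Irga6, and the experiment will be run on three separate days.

Cells will receive 0.3, 1, 3 or 200 U/ml IFNγ, and the primary contrast will be active ROP18 against D394A at 0.3 U/ml. The kinase-dependent loss of Irga6 peaks there and can be detected only below approximately 3 U/ml. Using the conventional 200 U/ml alone would make the lines appear equivalent and falsely suggest that catalysis is irrelevant. Empty vector will define normal loading at every dose.

The primary outcome will be background-subtracted Irga6 intensity per vacuole. On each day, a blinded observer will measure about 40 vacuoles per condition, with imaging settings held constant across lines within a dose. The positive fraction will accompany each result as a secondary outcome, because vacuoles stripped of much of their Irga6 can still pass a visual threshold. Days will serve as replicates.

We will raise the primary dose only if empty-vector loading is too weak to quantify, moving first to 1 U/ml. We will attribute reduced recruitment to kinase activity if the active line is dimmer than both controls at the primary dose, even if all three match at 200 U/ml.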